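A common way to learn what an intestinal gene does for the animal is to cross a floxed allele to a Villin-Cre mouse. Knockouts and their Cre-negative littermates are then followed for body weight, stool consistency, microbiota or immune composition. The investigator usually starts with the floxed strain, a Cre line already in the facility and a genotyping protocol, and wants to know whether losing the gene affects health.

Choose and validate a fully deleting driver before breeding the cohort, because crypts that escape deletion can apparently keep a mouse healthy. For Lsd1, the constitutive Robine line leaves substantial normal patches and no overt illness, whereas JAX 021504 deletes throughout, impairing growth and causing diarrhea. A PCR band cannot establish completeness. Stain all four intestinal segments from several knockouts for the target, and divide positive crypts by crypts scored. Change drivers unless this is near zero. Reports from different laboratories conflict, so verify each combination of driver and allele yourself.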